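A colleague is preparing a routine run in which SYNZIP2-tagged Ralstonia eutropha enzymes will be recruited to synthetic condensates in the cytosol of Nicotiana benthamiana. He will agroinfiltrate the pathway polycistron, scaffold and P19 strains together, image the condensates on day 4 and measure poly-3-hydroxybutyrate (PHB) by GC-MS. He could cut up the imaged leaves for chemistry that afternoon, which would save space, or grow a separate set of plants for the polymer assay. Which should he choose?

He should grow the separate set, re-infiltrate its leaves on day 5 and harvest them on day 13. This schedule yields quantifiable PHB from these tagged enzymes whether they sit in condensates or are free in the cytosol.

His imaging date is right, since reporters peak on days 3–5. The weakness of using the same afternoon for chemistry is that an active pathway can show no polymer then. That observation has only thin support, but a blank would leave him unable to say whether his design works.

He should mix the three strains equally at one OD600, either 0.5 or 1.0, and use an identical mixture on the same leaves for the second round. Pathway-free controls need both rounds too, and all leaves should be checked for damage. Whether the added days or the added bacteria make the difference is unresolved, so he should retain both unless he tests them separately.

I would approve the day-4 microscopy as planned and have him base the production verdict on the second set at day 13.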